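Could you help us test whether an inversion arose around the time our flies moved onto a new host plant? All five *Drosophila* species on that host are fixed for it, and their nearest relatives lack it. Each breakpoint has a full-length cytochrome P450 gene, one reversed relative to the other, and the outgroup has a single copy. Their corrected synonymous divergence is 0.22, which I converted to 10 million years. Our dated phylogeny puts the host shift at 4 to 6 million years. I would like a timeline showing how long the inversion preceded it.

That gap may not exist. Your 10 million years dates the P450 duplication. An inversion breaking between old tandem copies leaves the layout you describe, even with a single-copy outgroup, and such breaks cannot be dismissed as unlikely. Here is my plan.

1. Date the inversion from its carriers. Read off the ages of the five species' common ancestor and their split from the nearest noncarriers. This is the branch on which you would also place the host shift.
2. Inspect those noncarriers for adjacent P450 copies, and build a gene tree with neighboring family members and the outgroup gene. Finding your pair in tandem would strongly support earlier duplication.
3. Align both junctions with the uninverted region. Shared intergenic sequence and truncated genes would favor simultaneous origin through staggered breaks, whereas your complete genes point the other way.
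4. Draw the inversion as a bar spanning its branch, and give the older duplication its own symbol.

If the bar overlaps the host shift, say that their order is unresolved. Ancestral polymorphism could put the inversion earlier, but the P450 date does not demonstrate that. It supplies only a rough maximum, provided gene conversion did not continue after inversion.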